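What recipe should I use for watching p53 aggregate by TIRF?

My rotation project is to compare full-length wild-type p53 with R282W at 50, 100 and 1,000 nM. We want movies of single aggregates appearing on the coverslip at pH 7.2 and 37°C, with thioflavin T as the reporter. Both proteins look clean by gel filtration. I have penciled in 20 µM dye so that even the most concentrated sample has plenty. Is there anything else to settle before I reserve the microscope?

Having plenty of dye is likely to cost you aggregates. ThT at 10 to 20 µM can suppress their formation from dilute p53, perhaps by binding intermediates, and your 100 nM sample would contain 200 dye molecules per protein molecule. You would underestimate aggregation with no known way to adjust the numbers afterward.

Write down 1 µM for all six conditions, based on the absorbance of an already filtered stock. That amount has little effect on assembly and is enough for imaging even at 1,000 nM protein.

Next, confirm it in your hands, because the point where interference begins is not well defined. Find your most dilute sample that measurably aggregates and grow it side by side in 0, 0.5, 1, 5 and 10 µM ThT. Just before the final images, adjust all of them to an identical dye concentration. Any remaining differences in particle counts, areas or intensities then reflect growth. Settle on the minimum that lets you follow particles live while matching the reaction grown undyed.

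For the movies, place drops of about 30 µL in a glass-bottomed chamber, well away from its walls, and keep it sealed and humid. Image the same fields throughout. Growing samples in tubes would lose sticky material on transfer.

When the signal looks weak, work on acquisition first. Combine about fifty 50 ms frames into an average and apply a bandpass filter to pick out particles. For every pixel in a particle, subtract the background from its intensity and divide by that background, then total the values.

Reserve up to 72 hours for an exploratory run. Expect clusters within about an hour at your top concentration, while variants may need eight hours or so to separate at 100 nM. Give 50 nM at least a day.

Before translating brightness into mass, measure the soluble protein left over, since the aggregated amount is your input minus that. Anything visible below the solubility limit might be a soluble oligomer and should be kept apart from mature aggregates when fitting.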